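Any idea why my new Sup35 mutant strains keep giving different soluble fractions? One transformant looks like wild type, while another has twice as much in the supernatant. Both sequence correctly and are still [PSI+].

Most likely they carry different [PSI+] variants, which sequencing can't reveal. Restreak both on quarter-strength YPD, then run three colonies of each on SDD-AGE and a blot of total, supernatant and pellet.

- Different variants should give heritable differences, with the weaker one usually pinker and making larger polymers. Cure both with guanidine and cytoduce in a single variant.
- Frequent prion loss gives red colonies or sectors, and those cells add soluble Sup35. Start from fresh colonies and plate each culture at harvest.
- Different copy numbers usually change total Sup35. Check by qPCR and keep single-copy clones.
- Prep variation won't track consistently with the clone. Match harvest density, lysate concentration and spin.

Compare at least four independent transformants before attributing either phenotype to the mutation.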